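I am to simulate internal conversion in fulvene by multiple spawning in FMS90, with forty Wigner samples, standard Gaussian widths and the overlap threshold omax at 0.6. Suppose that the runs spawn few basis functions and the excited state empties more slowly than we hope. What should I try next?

My instinct is to raise omax, but the program consults that number twice, once as a floor and once as a ceiling. Loosening such a limit in one place tightens it in the other, so either extreme can shut candidates out.

My candidates are child functions. At 0.9 I would tolerate more duplication while demanding near copies of the parent. Fulvene might then decay more slowly still, and I might call that converged.

Raising omax does not converge the basis. Parent-child overlap must exceed it at spawning, and the back-propagated child's overlap with existing functions must fall below it, so 0.1 can lose useful spawns too. I'll stay within 0.4–0.6 and repeat identical initial conditions at both ends. To get more spawns, I'll plot couplings from low-threshold pilots and set the coupling threshold, csthresh, to catch each peak's onset.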